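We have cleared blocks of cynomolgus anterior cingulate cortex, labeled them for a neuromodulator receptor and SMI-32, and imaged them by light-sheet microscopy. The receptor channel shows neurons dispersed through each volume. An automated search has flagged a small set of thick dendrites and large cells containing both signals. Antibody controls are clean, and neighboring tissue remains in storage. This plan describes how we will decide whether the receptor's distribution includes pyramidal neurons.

The telling detail is that the shared signal is confined to a few large cells. SMI-32 labels dendrites of some large multipolar neurons, probably interneurons, and these could account for every flagged object. Volume imaging and clean controls offer no protection, because the staining is real. Size helps little, since SMI-32 staining rises with it. Flagged cells will therefore be logged as "large SMI-32-positive neurons of undetermined type," with no provisional pyramidal label.

1. We will survey all receptor-positive neurons. If most are multipolar and obvious pyramidal cells are negative, we will suspect that the flagged cells are interneurons too.
2. We will follow each flagged dendrite to its soma, reimaging confocally where resolution requires it. A pyramidal score needs a pyramidal soma and one dominant apical dendrite heading toward the pia. Several comparable radiating dendrites will score as multipolar. Unconnected processes will remain unclassified.
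3. We will section the stored cingulate tissue and stain for the receptor with neurogranin. Real pyramidal expression should appear again as overlap.
4. We will retain the receptor antibody and its staining conditions wherever possible. After any change, including omission of clearing, we will confirm that the large cells are still visible, since faint staining could conceal overlap.
5. We will stain for GAD67 and parvalbumin, together with the receptor and SMI-32 where channels allow. Absent somatic GAD67 will count as inconclusive.

Steps 2 and 3 determine the conclusion. If both support pyramidal identity, we will report it. Multipolar shape without neurogranin overlap will be reported as "multipolar neurons, probably interneurons," and disagreement as unresolved. "GABAergic" will require direct labeling.

The evidence for these multipolar cells is limited and qualitative, and their transmitter has not been demonstrated. We will therefore count each category in our own tissue and assume no expected frequency.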